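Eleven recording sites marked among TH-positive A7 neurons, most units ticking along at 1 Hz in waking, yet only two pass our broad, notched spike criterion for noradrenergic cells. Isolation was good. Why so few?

My best bet is that the criterion is rejecting real noradrenergic cells. The broad, notched spike comes largely from locus coeruleus, and the notch depends on electrode position. Well-isolated A7 units can lack it and overlap their neighbours in width. A better sign is a trough that comes late relative to the first phase, because in ordinary spikes the phases stretch together.

Check the filtering first, because a high-pass of 300 to 600 Hz shortens broad spikes. Average a few hundred identically filtered spikes per unit, main peak upward. Divide the time from onset to the following trough by the time from onset to the baseline crossing after the peak. Ratios above about 1.7 mark candidates, notched or not. That cutoff is provisional and applies to rat recordings with glass electrodes at 0.3 to 3 kHz, so plot your eleven alongside neighbouring units and move it to the gap, if there is one.

The other serious possibility is that some units are non-noradrenergic neighbours, which can also have late troughs. A7 is loosely packed, so a mark among TH-positive neurons confirms the region without identifying the cell, and 1 Hz firing is only suggestive.

For an independent check, look at any sleep you recorded. Noradrenergic cells should fall almost silent in REM, though in A7 they may not slow in NREM. If the nine rejected units go quiet just as the accepted two do, that supports keeping them. Any that keep firing or accelerate in REM belong in a separate group, but don't select on this if REM firing is your outcome.

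In the next animals, finish the session with clonidine, around 20 to 50 micrograms/kg intraperitoneally, and look for strong suppression followed by recovery. It sedates, so compare periods of matched wakefulness and include a saline control. I'd drop the notch requirement, classify cells as putatively noradrenergic from location, waveform ratio, slow tonic firing and clonidine response, and simply report their widths.

If you need firmer identification, use optotagging with a noradrenergic-selective virus or Cre line in freely moving animals, or juxtacellular labelling with TH staining if you can record head-fixed.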